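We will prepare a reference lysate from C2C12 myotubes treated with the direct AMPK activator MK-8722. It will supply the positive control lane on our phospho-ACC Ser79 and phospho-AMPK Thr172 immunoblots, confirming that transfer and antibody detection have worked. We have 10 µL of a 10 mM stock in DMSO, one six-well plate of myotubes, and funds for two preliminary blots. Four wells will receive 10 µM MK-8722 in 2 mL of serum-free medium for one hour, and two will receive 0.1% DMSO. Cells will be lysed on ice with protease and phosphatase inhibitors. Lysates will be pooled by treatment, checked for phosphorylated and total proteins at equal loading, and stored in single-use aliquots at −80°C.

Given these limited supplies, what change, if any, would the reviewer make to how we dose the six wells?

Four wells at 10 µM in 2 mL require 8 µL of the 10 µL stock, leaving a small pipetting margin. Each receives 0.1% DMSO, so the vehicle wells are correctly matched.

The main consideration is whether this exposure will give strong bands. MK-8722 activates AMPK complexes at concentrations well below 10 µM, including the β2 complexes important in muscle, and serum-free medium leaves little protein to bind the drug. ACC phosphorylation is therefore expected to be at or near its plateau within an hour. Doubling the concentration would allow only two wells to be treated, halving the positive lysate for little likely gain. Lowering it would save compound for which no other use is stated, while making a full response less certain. Could such a generous dose also do something besides bind AMPK? If it disturbed energy metabolism, AMP could rise within the hour and activate the kinase indirectly. That would be a real problem in an experiment attributing a response to direct activation. Here, however, the lysate only has to show that transfer and antibody detection worked. The antibodies recognise the same phosphorylated sites whichever route produced them, and any added energy stress would tend to strengthen the Thr172 band. A raised baseline from serum withdrawal is harmless for the same reason.

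A concentration series would divide the only plate and use up the preliminary blots to answer a question this control does not pose. The two vehicle wells already help identify the responsive bands, while cold lysis, inhibitors and single-use aliquots protect the signal.

I would make no change to the dosing. Treat four wells with 10 µM for one hour and two with vehicle, and confirm both bands on the planned blots.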